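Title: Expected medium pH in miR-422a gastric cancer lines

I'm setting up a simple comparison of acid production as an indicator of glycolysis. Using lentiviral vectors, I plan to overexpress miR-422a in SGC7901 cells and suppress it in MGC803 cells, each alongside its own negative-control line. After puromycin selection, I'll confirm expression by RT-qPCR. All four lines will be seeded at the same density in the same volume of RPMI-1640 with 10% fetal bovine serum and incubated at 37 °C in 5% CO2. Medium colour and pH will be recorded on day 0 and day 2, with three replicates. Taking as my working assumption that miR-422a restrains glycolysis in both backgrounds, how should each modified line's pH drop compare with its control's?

Let's start with the chain from glucose to colour. Glycolysis exports lactate with protons, those protons consume bicarbonate, and phenol red moves from red towards yellow. RPMI contains about 24 mM bicarbonate, so at fixed CO2, roughly 5 to 10 mM of added acid lowers the pH by about 0.1 to 0.25 units. A well-populated culture can manage that in two days, although a meter will resolve the differences better than our eyes.

We should ask whether cell number could mislead us, since the medium records acid per cell multiplied by the cells present over time. To reverse our prediction, the overexpressing cells would have to grow enough faster to outweigh their lower glycolysis. If acid per cell fell by 30%, for example, we would need about 40% more cells averaged over the whole incubation. That is a lot from equal seeding in two days, and restraining glycolysis is more likely to slow growth. Suppression should do the opposite. Growth would therefore probably widen both gaps in the expected direction, and a day 2 count will help us judge how much of each gap is a per-cell effect.

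We also lose CO2 once the plates leave the incubator, which can raise the pH by a tenth of a unit or more while they wait. That could blur a modest difference, but it is easily avoided by equilibrating the day 0 medium and reading each pair promptly.

So, on your assumption, we expect SGC7901 cells overexpressing miR-422a to show a smaller pH drop than their control, leaving the medium redder. MGC803 cells with miR-422a suppressed should show a larger drop than their control, turning the medium more orange or yellow. We compare each line only with its own control, because the two backgrounds may differ in baseline acid production.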